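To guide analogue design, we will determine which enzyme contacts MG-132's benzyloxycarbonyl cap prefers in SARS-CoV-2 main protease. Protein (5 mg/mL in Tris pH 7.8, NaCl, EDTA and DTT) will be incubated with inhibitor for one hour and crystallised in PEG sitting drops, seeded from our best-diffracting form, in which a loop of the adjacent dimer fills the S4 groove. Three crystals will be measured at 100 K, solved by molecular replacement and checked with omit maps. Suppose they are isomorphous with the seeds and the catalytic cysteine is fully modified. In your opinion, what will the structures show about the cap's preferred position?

Let's draw MG-132 outward from Cys145. The aldehyde forms a hemithioacetal, the three leucines take P1, P2 and P3, and the benzyloxycarbonyl cap arrives at P4, where the S4 groove is its obvious potential partner.

When we read preferred contacts from a crystal, we borrow an approach that works best for well-enclosed ligands in sites facing solvent channels. It assumes that the ligand can reach the same surfaces as in solution, and that its binding preferences outweigh packing forces. Our anchored P1 and P2 residues probably qualify. Our cap is flexible, binds weakly at the surface, and has its likeliest site filled by a loop from another dimer.

Could the hour of preincubation rescue us? The cap may well settle into S4 in solution, but moving it probably costs only a kilocalorie or two per mole, as a rough estimate, which a lattice contact can readily pay. Seeding then favours growth with the loop in that groove. Had the cap held its place, we would expect poor growth or altered packing, so isomorphous crystals tell us that the loop almost certainly won. Full cysteine modification only confirms attachment at the other end. Omit maps can verify a displaced pose, and three crystals will repeat the same constraint.

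We should therefore expect clear density for the covalent link and inner leucines, with the cap excluded from S4 and either disordered towards solvent or resting against the neighbouring molecule. These structures won't establish its preferred enzyme contacts, or show that S4 is unattractive for analogues. For that, we need a form with S4 open, obtained by unseeded screening or different seeds, and we should inspect symmetry mates around the cap before interpreting it. Inhibition measurements on a few cap analogues in solution can then test the contacts we find.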